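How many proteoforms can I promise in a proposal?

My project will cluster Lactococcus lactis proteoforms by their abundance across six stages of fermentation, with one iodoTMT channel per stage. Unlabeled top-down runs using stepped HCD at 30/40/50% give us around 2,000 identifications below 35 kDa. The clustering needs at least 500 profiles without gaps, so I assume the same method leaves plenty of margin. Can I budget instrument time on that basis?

That budget would probably buy about 200 profiles. Estimate them as identifications × fraction containing cysteine × fraction of those showing every reporter. For your method, reasonable guesses are 2,000 × 0.4 × 0.25.

The last factor is low because energies that sequence an intact protein seldom free enough reporter ions. Confident matches and sensible ratios will not warn you of this.

Write the proposal around two scans of each precursor, with 25% CID for the sequence and 80% HCD for the channels. Allow for identifications dropping to about 1,400 and completeness rising to about 0.6. That predicts 1,400 × 0.4 × 0.6, or roughly 340 profiles, which is still short.

To close the gap, add FAIMS with stepped voltages if you do not already use it. Otherwise, fractionate after pooling and allow seven or eight times the instrument hours to double the count.

These factors have a narrow evidence base, and large changes between stages may lower completeness. Measure both fractions on one labeled pool before promising 500.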